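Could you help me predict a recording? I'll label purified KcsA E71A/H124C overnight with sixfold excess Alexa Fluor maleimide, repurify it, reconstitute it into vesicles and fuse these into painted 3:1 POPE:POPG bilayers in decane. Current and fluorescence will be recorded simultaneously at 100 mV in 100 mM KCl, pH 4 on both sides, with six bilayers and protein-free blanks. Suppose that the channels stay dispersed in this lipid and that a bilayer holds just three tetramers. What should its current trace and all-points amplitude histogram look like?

The obvious expectation is three independent channels that are open most of the time. E71A largely removes inactivation, pH 4 opens the activation gate, and POPG supports activity. With acid on both sides, channels will be active whichever way they insert.

Could the cysteine and dye change that? Residue 124 lies at the cytoplasmic end of the inner helix, near the pH sensor, so modification could shift the activation curve or alter the kinetics somewhat. However, it is far from the selectivity filter, where conductance and the E71A effect are determined, and pH 4 drives activation strongly. The label would have to nearly disable opening to remove the expected pattern, which is unlikely at this exposed position. A modest change would only redistribute time among the same current levels.

The straightforward prediction therefore holds. The trace should sit mostly at the three-open level, with brief single steps down to two, occasional visits to one and very rare complete closures. Each step should be roughly 5–10 pA, giving about 15–30 pA in total, with little coordinated stepping. The histogram should have up to four approximately evenly spaced peaks, slightly broadened or split if oppositely oriented channels rectify differently. Their areas should be approximately binomial: for an illustrative open probability of 0.9, that means 73% with three open, 24% with two, 3% with one and a barely visible 0.1% with none.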